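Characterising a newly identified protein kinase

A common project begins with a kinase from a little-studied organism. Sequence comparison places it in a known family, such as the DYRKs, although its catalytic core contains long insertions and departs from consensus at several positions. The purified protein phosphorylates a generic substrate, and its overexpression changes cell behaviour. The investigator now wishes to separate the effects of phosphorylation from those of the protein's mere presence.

Build several candidate inactive mutants, and let their measured activities decide which becomes the control. The customary replacement of the β3 lysine with alanine disables most kinases, but a divergent enzyme may remain about half active. An effect that persists with such a mutant could be wrongly declared independent of catalysis. Evidence for this tolerance is limited, so each enzyme needs its own test.

A useful panel contains the lysine mutant, a catalytic-aspartate mutant, a phenylalanine replacement of the activation-loop tyrosine, and substitutions at unusual loop positions, including reversions to consensus. Compare equal quantities in replicate reactions while product is still accumulating linearly. With a mock purification as the blank:

Activity (%) = 100 × (mutant − blank) / (wild type − blank)

Select a variant that purifies well and approaches the blank, and check it on a native substrate if one is known.

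Cellular behaviour cannot replace this measurement. A substantially active mutant may be strongly dominant negative, whereas much weaker enzymes may leave cells unchanged. Always interpret phenotype alongside both activity and expression.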